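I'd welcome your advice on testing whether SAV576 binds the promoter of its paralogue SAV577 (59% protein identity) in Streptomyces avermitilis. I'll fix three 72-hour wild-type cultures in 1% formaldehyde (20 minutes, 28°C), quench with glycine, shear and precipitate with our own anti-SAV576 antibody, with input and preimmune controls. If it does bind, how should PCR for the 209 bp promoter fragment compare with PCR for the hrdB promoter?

A misleading result here would be a convincing SAV577 promoter band, with good input and clean preimmune and hrdB controls, produced by a protein other than SAV576. Input shows that the DNA amplifies, preimmune serum measures general sticking, and hrdB measures recovery of unrelated chromatin. None identifies the protein captured by the immune serum.

The obvious candidate is SAV577 itself. At 59% identity it may share some epitopes, and regulators of this kind often bind their own promoters. For an entirely false positive, SAV577 would have to occupy this promoter at 72 hours and be precipitated efficiently while SAV576 was absent from it. That is credible enough to check, although an antibody usually recognizes such a diverged paralogue less well than its immunogen. If SAV576 does bind, as supposed, cross-reaction would only add to the signal and would not change the direction of the comparison.

One step earlier lies shearing. The two genes are neighbours, so long fragments could carry the tested promoter down with SAV576 bound at a nearby site. This matters when fragments span the distance between sites, but should contribute little with fragments of roughly 200 to 500 bp and sites a kilobase or so away. The sheared input will show whether that size was reached.

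If SAV576 binds, the anti-SAV576 precipitate should give a clear 209 bp product in all three cultures, while hrdB should give little or none. Input should give both products, and the preimmune precipitate little or none of either. Each target should be compared with its own input, using qPCR or a cycle number below saturation. To assign an observed band specifically to SAV576, the same ChIP in a SAV576 deletion strain should lose the enrichment, which is a demanding test because SAV577 may be derepressed in that strain.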